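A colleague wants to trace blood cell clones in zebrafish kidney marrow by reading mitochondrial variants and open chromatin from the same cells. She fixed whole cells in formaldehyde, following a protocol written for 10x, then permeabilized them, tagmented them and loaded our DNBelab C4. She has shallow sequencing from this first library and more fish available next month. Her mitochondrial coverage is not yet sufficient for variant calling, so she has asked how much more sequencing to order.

I would change the fixative before ordering any. Formaldehyde transfers poorly to C4, where it can leave mitochondrial DNA (mtDNA) at under a fifth of fragments. Cold methanol can raise that to half or more and also improve transcription start site (TSS) enrichment. Formaldehyde crosslinks may obstruct the polymerase inside droplets, although this is unproven. Methanol creates no crosslinks, whereas extra sequencing merely resamples the same poor library.

She should prepare fresh cells as follows, with every spin lasting 5 minutes at 4°C.

1. Suspend washed cells in 1 mL of precooled absolute methanol for 10 minutes on ice.
2. Pellet at 300 × g, resuspend gently in 1 mL of cold PBS, and pellet again.
3. Permeabilize for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Leave out Tween-20 and digitonin.
4. Add 1 mL of that buffer made at pH 7.4 without NP-40, spin at 400 × g, and wash twice more.
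5. Resuspend in PBS with 1% BSA, count with DAPI, and tagment.

The evidence is narrow and fish cells may yield differently, so she should pilot both fixatives on one suspension. A standard nuclei preparation at similar depth will show whether chromatin peaks are preserved. A human–mouse mixture will test leakage, with targets of under 1% mitochondrial contamination and about 2% mixed droplets.

After aligning to a reference with nuclear copies of mtDNA masked, she can size her order:

Mapped read pairs per cell = target depth × mitochondrial genome length / (mtDNA fraction × usable bases per pair × nonduplicate fraction).

That budget must also leave several thousand unique nuclear fragments per cell. Any clone defined by a very rare variant needs confirmation with an assay more sensitive than Sanger sequencing.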